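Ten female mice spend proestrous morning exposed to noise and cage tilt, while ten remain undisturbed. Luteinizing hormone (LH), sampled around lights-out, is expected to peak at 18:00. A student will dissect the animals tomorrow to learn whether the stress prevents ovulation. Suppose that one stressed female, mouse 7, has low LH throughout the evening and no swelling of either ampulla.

Search the full length of both oviducts before giving mouse 7 a score of zero.

**Question 1. How should the student carry out the dissection, and why?**

Between 10:00 and 11:00, which is 16 to 17 hours after the expected peak, she should remove each oviduct intact with its ovary and a stub of uterus. Using buffered saline and a dissecting microscope, she confirms that the undisturbed mice have cumulus-enclosed oocytes in swollen ampullae. She punctures each swollen ampulla and counts its contents. Any oviduct with an unswollen or empty ampulla is teased completely open with fine needles. She records number and position and flags any damage. The ampulla is only a temporary stop, so looking there alone would make an early ovulator seem blocked.

**Question 2. How should each mouse be scored?**

Oocytes in the ampulla indicate approximately normal timing, while oocytes beyond it suggest early ovulation. Two fully opened, empty oviducts mean that none was detected by collection, with later ovulation still possible. The student scores the surge independently, for example as LH above the mean plus three standard deviations of proestrous morning values in her assay. She then tabulates surge status against ovulation class, since the two can disagree. An estrous smear cannot break a tie, because it reflects estradiol and occurs without ovulation too.

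**Question 3. What could she conclude about mouse 7?**

If oocytes lie further down, the mouse ovulated, probably early. That would not demonstrate an early LH surge. The evidence for this pattern is limited and its mechanism unknown, so she should confirm timing by collecting earlier in another cohort. If she opened only the ampullae, she could report no surge within the sampling window and no ampullary oocytes. Early, delayed and blocked ovulation would remain unresolved, although saved ovaries could be examined for fresh corpora lutea.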